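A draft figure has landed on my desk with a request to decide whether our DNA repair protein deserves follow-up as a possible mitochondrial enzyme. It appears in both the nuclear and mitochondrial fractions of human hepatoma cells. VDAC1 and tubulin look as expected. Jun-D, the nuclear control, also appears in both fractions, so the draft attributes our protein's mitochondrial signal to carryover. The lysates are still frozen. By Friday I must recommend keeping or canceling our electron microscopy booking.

The case for canceling rests entirely on Jun-D being confined to nuclei. But Jun-D and c-Jun also occupy mitochondria in some human cells, HepG2 among them. We could abandon a real finding because our control shares its location. Equally, I can't yet call the fraction clean.

I'll thaw the lysates and blot 20 µg apiece for our protein, histone H3, VDAC1 and tubulin. To avoid losing the small histone, I'll stop the gel early and use a 0.2 µm membrane. I need a heavy nuclear H3 band before reading anything else.

If lengthy exposure reveals essentially no H3 in the mitochondrial sample, and our protein and the other markers hold up, I'll recommend keeping the booking whatever Jun-D shows. If H3 is evident, we need a gentler preparation before deciding.

Even a favorable blot won't prove residence, since our protein could be riding on endoplasmic reticulum or another organelle in the pellet. For that claim, I'll request immunogold counts over mitochondria compared with a secondary-only control.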